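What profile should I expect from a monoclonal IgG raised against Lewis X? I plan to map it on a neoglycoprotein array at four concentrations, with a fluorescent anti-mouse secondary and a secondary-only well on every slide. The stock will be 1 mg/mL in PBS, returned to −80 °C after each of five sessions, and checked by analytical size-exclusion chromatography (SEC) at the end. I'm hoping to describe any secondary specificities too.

Most people would first worry about the detection antibody binding glycans, but your secondary-only wells will expose that.

I'd look instead at the repeated trips to the freezer, because you intend to treat whatever binds afterwards as a property of the original molecule. Rough handling can add to a protein's binding repertoire. The likely explanation is aggregation or partial unfolding, and the change needn't be large enough to register as a shift in size.

Your stock has nothing to protect it through five thaws. Expect Lewis X and perhaps its relatives, but possibly also some unrelated spots that brighten from session to session. They would be absent from the secondary-only well, and so look just like the extra specificities you hope to report.

IgG frozen without a stabilizer can give such selective-looking false positives even when SEC shows a tidy monomer. Measure the concentration, hold back an unfrozen sample for the first session, and mix the remainder four to one with 1 M trehalose to reach 0.2 M. Correct for that dilution, freeze single-use portions quickly, and thaw each once. Include an antibody against a known protein target, purified and stored identically. Then assess quality from the array, where dinitrophenylated BSA and a Kdo trisaccharide are known to attract freeze-damaged antibody. Distrust hits that the control shares, and confirm the remaining ones by an independent assay.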